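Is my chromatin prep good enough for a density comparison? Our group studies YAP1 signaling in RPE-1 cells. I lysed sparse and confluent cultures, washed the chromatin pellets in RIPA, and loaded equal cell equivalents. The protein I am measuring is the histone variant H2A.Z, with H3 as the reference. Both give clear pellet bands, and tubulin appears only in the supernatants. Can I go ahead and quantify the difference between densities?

Yes, go ahead. This sort of prep becomes doubtful when the target is attached weakly or indirectly, as YAP1 is. Ordinary fractionation generally follows YAP1 between nucleus and cytoplasm, but the protein can leak during extraction. If it stains as nuclear yet blots as soluble, or must survive harsh chromatin washes, people crosslink intact cells with DSP before extracting with guanidine. Reports of that loss are mixed for unexplained reasons, so check against immunofluorescence if you ever probe for YAP1 itself.

Your target, though, is H2A.Z. It sits within the nucleosome with DNA wrapped around it, and it stays on chromatin through standard RIPA washes. Crosslinking is unnecessary here.

Solubilize the pellets completely, and use a short dilution series to make sure that both antibodies are in their linear range. Subtract local background, divide H2A.Z by H3 for each sample, and compare those ratios across independently grown cultures. Report the result as chromatin H2A.Z relative to H3, and show the individual replicates.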